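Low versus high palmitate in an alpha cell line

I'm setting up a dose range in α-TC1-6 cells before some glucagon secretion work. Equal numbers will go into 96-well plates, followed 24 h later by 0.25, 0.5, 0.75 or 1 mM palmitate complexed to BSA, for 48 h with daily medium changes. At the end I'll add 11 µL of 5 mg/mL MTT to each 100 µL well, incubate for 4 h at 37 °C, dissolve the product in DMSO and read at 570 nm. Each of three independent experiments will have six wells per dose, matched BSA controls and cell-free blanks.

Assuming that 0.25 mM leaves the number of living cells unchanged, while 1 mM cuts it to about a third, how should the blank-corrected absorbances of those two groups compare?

The 1 mM wells should give roughly a third of the blank-corrected absorbance of the 0.25 mM wells, which should read about the same as their BSA controls. For example, if the low dose reads 0.9, expect around 0.3 at the high dose.

Living cells reduce MTT to purple formazan, while dead cells contribute very little. With equal seeding and the same incubation time, absorbance at 570 nm is therefore approximately proportional to the number of living cells within the assay's linear range. Your final MTT concentration of about 0.5 mg/mL and 4 h incubation are standard.

Palmitate could alter how much MTT each cell reduces, since the reaction depends on metabolism. However, the survivors at 1 mM would have to make about three times as much formazan per cell to erase this difference. Cells stressed by a toxic dose for 48 h are more likely to make somewhat less, which would widen the gap a little. Expect a clear difference of about threefold in favour of 0.25 mM.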